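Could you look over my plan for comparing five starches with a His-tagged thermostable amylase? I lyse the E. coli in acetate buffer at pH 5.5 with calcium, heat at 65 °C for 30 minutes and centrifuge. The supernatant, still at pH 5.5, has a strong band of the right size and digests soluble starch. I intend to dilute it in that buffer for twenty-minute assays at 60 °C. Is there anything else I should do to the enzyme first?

You can use it as it is. Heated lysates can mislead when they are prepared near neutrality and then moved into acid, where previously soluble enzyme may precipitate. That is when unheated affinity purification is worth considering. Your enzyme was heated and clarified at pH 5.5, so your gel already shows what is soluble at the assay pH, and no further acidification awaits it. Go ahead with equal enzyme doses across the five starches, keep soluble starch as your positive control, and include the usual blanks without enzyme.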